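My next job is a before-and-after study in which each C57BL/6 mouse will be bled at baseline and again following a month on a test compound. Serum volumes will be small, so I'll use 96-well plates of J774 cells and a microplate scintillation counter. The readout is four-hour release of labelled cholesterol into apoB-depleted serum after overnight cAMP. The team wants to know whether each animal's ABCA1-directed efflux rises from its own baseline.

Using each mouse as its own control deals with variation between animals, but it doesn't tell me which route the cholesterol takes. Smaller wells and a different counter don't either. These are still J774 cells and C57BL/6 serum, so I expect cAMP to account for two percentage points or less, and about a fifth of the signal at best. A rise in the stimulated total could lie entirely in the remainder, and a steady total could hide a changed cAMP response. Every bleed must go on cells with and without cAMP.

First I'll mix each serum with 0.4 volumes of 20% PEG 8000 in 200 mM glycine, pH 7.4, and spin out the precipitate. The supernatant goes into medium at 2.8%, or 2% serum equivalent.

Half the labelled wells will have 16-18 hours in 0.3 mM cpt-cAMP, and half will have medium without it. Two bleeds, two conditions and triplicates make twelve wells per mouse, which I'll keep on one plate. Each plate also gets serum-free blanks and lipid-free apoA-I under both conditions.

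After the four hours, I'll convert counts to 100 × medium / (medium + cells) and deduct the appropriate blank. I want to see apoA-I efflux multiply severalfold with cAMP. If it hardly changes, I'll work on the cells or induction before spending more serum. Otherwise I'll carry on, even where serum increments sit near zero.

Each bleed's increment is its plus-cAMP mean less its minus-cAMP mean, and negatives stay in. Its error is sqrt(s1²/n1 + s2²/n2), using standard deviations and well counts, plus a like term under the root for each blank. A pilot in this format will set the wells and animals needed to see a fraction of a point.

Finally, I'll run the paired comparison on each mouse's baseline and follow-up increments, and show both totals for both bleeds alongside.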